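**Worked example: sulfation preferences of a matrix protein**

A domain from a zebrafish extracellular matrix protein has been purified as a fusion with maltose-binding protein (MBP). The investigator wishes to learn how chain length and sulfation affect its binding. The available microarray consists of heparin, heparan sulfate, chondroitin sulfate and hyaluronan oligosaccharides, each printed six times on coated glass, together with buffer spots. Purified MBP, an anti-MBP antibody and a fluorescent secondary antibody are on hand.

Assay design begins by comparing the tag's own ligands with the contents of the slide. MBP produces false positives where starch fragments or related α-glucans are printed. On those arrays, even 10 mM maltose can leave it attached to longer maltodextrins, and the stronger competitor maltotriose is used at 10 mM for binding and 1 mM for washing. This slide carries only glycosaminoglycans. None is an α-glucan, so the standard procedure is appropriate and no competing sugar is required.

1. Block the surface according to the manufacturer's instructions, and prepare PBS at pH 7.4 containing 0.1% BSA. Hold the salt concentration constant across samples, since binding to sulfated sugars is sensitive to ionic strength.
2. Make a dilution series of the fusion, for example 30, 100, 300 and 1,000 nM.
3. Reserve subarrays for MBP alone at matching molarity and for the antibodies alone. These routine controls reveal nonspecific sticking to charged spots.
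4. Incubate the samples on the slide for one hour at room temperature under humid conditions.
5. Wash twice in PBS containing 0.01% Tween-20 and once in plain PBS.
6. Apply the primary and secondary antibodies in turn, repeating the washes after each and protecting the fluorophore from light.
7. Dry the slide by centrifugation, scan within the detector's linear range, and calculate the background-corrected mean and spread for each compound.

An oligosaccharide is scored as a ligand when all six spots are positive and the corresponding control spots are negative. The effect of sulfation is then assessed among chains of equal length, and the effect of length among chains with similar sulfation. Comparisons are most informative at protein concentrations where the signals are still rising. A pattern that meets these criteria can be attributed to the zebrafish domain in the ordinary way.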